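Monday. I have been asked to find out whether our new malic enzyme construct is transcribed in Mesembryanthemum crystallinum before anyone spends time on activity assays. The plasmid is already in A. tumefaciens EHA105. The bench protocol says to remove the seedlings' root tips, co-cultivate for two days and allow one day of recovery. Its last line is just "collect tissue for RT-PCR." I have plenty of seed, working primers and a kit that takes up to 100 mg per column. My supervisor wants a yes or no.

A quick "no" based on the cut roots could condemn a perfectly good construct. With EHA105, these seedlings express mainly in their cotyledons, occasionally in hypocotyls and not visibly in roots by GUS staining. Grinding everything together would probably weaken the signal too. So my sample has to be cotyledons. I will still remove the tips, because wounding makes more seedlings express, even though they do so away from the wound.

1. I will infect at three days old, with bacteria induced in acidic AB-MES medium containing 200 µM acetosyringone. Five days would be acceptable, but by a week few seedlings respond, and those express in the hypocotyl.
2. Alongside, I will infect a batch with intron-containing GUS, using our strain and promoter, and stain those seedlings whole. Bacteria cannot splice the intron, so blue tissue marks plant expression.
3. I will weigh spare cotyledon pairs and calculate seedlings per pool as n = target mass / mass per pair. If a pair weighs 2 mg, an 80 mg pool needs 40 seedlings and fits the column. About three quarters should contribute expressing cotyledons, until my own staining gives a better estimate. The share of expressing cells may be far smaller.
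4. After the recovery day, I will cut off the cotyledons, blot them and freeze them at once, leaving hypocotyls and roots behind.
5. I will amplify a plant reference transcript and include no-RT and plasmid controls. If my cDNA gives only the reference band, I will look at the stained batch before doubting the construct.

The organ pattern rests on limited staining evidence, and sensitive RT-PCR might find a trace in roots, so my stained batch matters. Should we later need root expression, I would try A. rhizogenes A4 or A8196 and map it afresh, sampling within two days after co-cultivation.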